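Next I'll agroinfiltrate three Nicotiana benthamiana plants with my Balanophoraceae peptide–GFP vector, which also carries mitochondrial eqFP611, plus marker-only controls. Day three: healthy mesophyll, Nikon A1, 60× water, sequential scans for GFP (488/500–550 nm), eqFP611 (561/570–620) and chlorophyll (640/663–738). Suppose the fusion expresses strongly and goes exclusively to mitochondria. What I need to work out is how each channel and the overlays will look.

Let's sketch a mesophyll cell. The vacuole fills most of it, leaving a thin layer of cytoplasm crowded with chloroplasts roughly 5 µm across. The mitochondria are dots and short rods, roughly 0.5 to 2 µm, lying between and often against them.

Could chlorophyll make those plastids look green and suggest dual targeting? Our 488 nm line certainly excites it, but it emits mainly beyond 650 nm, far outside the 500–550 nm window. Other leaf compounds can give a little green background, especially in damaged tissue. To mislead us, that would have to be an appreciable fraction of the mitochondrial signal, which is unlikely with healthy cells and the low gain needed for a strong fusion. Marker-only leaves at the same settings will show us that baseline.

We should also consider movement, because mitochondria can travel their own length between sequential frames. That could give adjacent green and red spots in streaming cytoplasm, but it would not resemble a plastid, and switching channels line by line makes the offset negligible.

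So we expect bright puncta and short rods in the GFP channel, with chloroplasts essentially dark and no appreciable nuclear or diffuse cytosolic signal. The eqFP611 channel will show the same puncta, while the chlorophyll channel will show the much larger discs. With GFP in green and eqFP611 in red, their overlay gives yellow mitochondria, varying in shade with relative brightness. With chlorophyll in blue, the GFP–chlorophyll overlay gives green dots beside separate blue chloroplasts, and the triple overlay gives yellow dots around them. Marker-only controls will show red mitochondria, blue chloroplasts and a nearly blank GFP channel.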